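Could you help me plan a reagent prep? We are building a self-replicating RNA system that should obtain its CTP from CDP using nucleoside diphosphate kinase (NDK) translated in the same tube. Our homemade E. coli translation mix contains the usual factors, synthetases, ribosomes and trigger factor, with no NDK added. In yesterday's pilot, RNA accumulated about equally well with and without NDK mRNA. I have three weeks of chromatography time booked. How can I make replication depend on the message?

Your stocks probably contain host NDK, which withholding the purified enzyme does not remove.

1. Take trigger factor out before using any column time. You can translate without it, and even harsh repurification may leave its NDK activity high.
2. Spend your booking on two back-to-back affinity steps for each other tagged protein, washing with high salt and nonionic detergent.
3. Wash your ribosomes twice using 1% Triton X-100 and 0.33 M KCl, then exchange the buffer.
4. Repeat your paired pilot. Budget for weaker translation, and reserve some old mix for expression gels.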